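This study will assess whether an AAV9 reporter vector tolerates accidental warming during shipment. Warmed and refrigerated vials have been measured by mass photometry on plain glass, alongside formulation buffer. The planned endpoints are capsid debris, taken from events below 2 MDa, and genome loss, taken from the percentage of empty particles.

Check capsid unbinding before scoring any debris. Transient glass contacts can generate low-mass counts that buffer lacks, and warming may change adhesion. This is inferred from rAAV8 and needs testing for AAV9. For each vial, calculate unbinding/(binding + unbinding) in mirrored negative and positive capsid windows. Suspect background if counts within 2 MDa on both sides of zero follow that fraction. Confirm debris by sedimentation velocity and genome-sized peaks by nuclease. Attribute a higher empty percentage to ejection only with empty-free starting material or an internal standard, since full capsids may disappear preferentially.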